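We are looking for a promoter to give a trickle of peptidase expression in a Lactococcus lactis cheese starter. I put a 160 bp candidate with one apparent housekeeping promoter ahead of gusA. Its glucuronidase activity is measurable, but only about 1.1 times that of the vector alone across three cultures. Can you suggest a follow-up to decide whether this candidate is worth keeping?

Most people would grow more cultures and test for a difference from the vector. That improves precision without establishing the right zero. Your insert might block plasmid read-through while supplying a similar amount of its own transcription, leaving the total almost unchanged.

Put the effort into a disabled copy of the same 160 bp. Map the start site if possible and inspect both strands for additional −10 elements. The housekeeping sigma factor recognizes a sigma-70-type element, so change the conserved T at −7 to A, leaving junctions and regulator sites alone. If several promoters face gusA, mutate them singly and together, and use the combined mutant as zero.

Grow the original, disabled and vector strains together in the same host and medium. Calculate original minus disabled, with standard error √(SE₁² + SE₂²) for independent cultures.

Keep the candidate if mutation consistently lowers activity, and look for an in vitro transcript that the mutation abolishes. If nothing falls, you have detected no activity from that element in this medium. Your present ratio cannot distinguish these outcomes.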